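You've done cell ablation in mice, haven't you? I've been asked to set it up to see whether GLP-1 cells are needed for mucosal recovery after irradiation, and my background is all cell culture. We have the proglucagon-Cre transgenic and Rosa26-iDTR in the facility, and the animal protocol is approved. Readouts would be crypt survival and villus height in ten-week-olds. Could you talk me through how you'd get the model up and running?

I haven't, being an AI, but I'd start by checking what your Cre hits. BAC proglucagon-Cre can also recombine in hormone-negative villus stroma, and killing that could itself impair recovery.

1. Cross it to Ai9 and examine gut, pancreas and brainstem at ten weeks, as stromal labelling appears after birth. Expect alpha cells and some neurons. Stain gut for GLP-1, vimentin and αSMA, scoring epithelium and lamina propria separately across many villi. Judge by position too, since some L cells express vimentin.
2. Breed Cre;iDTR mice, with toxin-treated Cre-negative littermates and unirradiated groups as controls.
3. Pilot diphtheria toxin at 5 to 25 ng/g intraperitoneally for three days, using single-use aliquots. Count GLP-1 cells and monitor weight and glucose. Redose every two days, as the cells regenerate.
4. Give about 12 Gy abdominally, scoring crypts at 3.5 days and villi around day five, blinded.

Ablation also removes GLP-2 and PYY, so attributing an effect needs hormone rescue. If stroma labels, switch to a Gcg knock-in driver, validated the same way.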